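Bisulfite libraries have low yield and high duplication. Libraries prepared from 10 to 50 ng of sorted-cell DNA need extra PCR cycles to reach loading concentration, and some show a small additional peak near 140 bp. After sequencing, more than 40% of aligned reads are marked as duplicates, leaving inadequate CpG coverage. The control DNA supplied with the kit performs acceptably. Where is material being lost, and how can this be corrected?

Most of the loss is probably during bisulfite conversion. If adapters are ligated first, conversion breaks most library molecules, and extra PCR only copies the survivors. Switch to post-bisulfite, single-stranded library preparation or to enzymatic conversion. At 10 to 50 ng, I'd choose EM-seq.

The next possibility is that you have less intact DNA than you think, which would fit the kit control working. Measure it by Qubit and check its size. Sort viable cells into lysis buffer, keeping within its dilution limit, and extract with a low-elution-volume kit. Expect at most about 6 ng per thousand diploid cells.

Cleanups also cost material, so use low-bind tubes and avoid overdrying beads. The 140 bp peak is almost certainly adapter dimer, a symptom of too little insert. Reduce adapter as the kit allows, and remove remaining dimer with a 0.8 to 0.9x bead cleanup after PCR.

To distinguish these, run your DNA and the control side by side at 10 ng. If both fail, the workflow is responsible. If only yours fails, look at sorting and extraction. Choose cycle numbers by qPCR, and check that the duplicates aren't mainly optical, which would point to flow cell loading.

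Resequencing the existing libraries will give diminishing returns. If input can't be increased, merge independent libraries after deduplicating each, and analyse regions instead of single CpGs.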